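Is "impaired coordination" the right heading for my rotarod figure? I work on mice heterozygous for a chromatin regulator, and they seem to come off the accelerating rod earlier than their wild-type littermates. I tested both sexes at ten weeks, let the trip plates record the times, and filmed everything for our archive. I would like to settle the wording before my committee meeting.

Open those videos first. A trip plate cannot tell running from hanging on and spinning. Your wild types might lose pace just as early as the heterozygotes and merely hang on longer.

For each run, count the passive spins and split the total time at the end of the first full one. The earlier portion is walking time, and everything afterward is remaining time. A run without spins is all walking. Keep both portions, because discarding the later one could erase a real phenotype.

Model total time, both portions and spin counts by genotype and sex, with repeated trials per mouse. If heterozygotes have shorter walking times, your heading is reasonable. If walking is similar but they spin less and drop sooner, write that they show reduced holding on, which could reflect ability or motivation. Claiming weakness takes a grip test and a look at body weight. Claiming normal walking takes a confidence interval that excludes a meaningful deficit.

Should the footage prove unusable, write "reduced rotarod performance" and explain that coordination, grip and motivation cannot be separated.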